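A blot without aggregates seems to say that proteins stalled on yeast ribosomes do not clump. But the reporter can be at fault. Removing GFP's lysines, to let it escape its usual degradation, also makes it accumulate poorly, possibly through misfolding. Aggregation may then go unseen.

Similarly, ATG2A both tethers membranes and moves lipids between them. Mutants labelled transfer-deficient can be poor tethers too, so their failure in cells overstates the case for transfer. Each alteration is named for its purpose, and the name conceals a second effect.

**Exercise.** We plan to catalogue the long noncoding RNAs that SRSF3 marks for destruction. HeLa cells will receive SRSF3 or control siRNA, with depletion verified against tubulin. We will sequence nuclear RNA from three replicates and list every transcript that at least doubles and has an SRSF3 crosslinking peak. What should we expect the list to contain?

**Solution.** "SRSF3 knockdown" is another name that states only an intention. Marking RNA corresponds to lipid transfer, while keeping decay machinery available corresponds to tethering. In HeLa, this treatment also depletes RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT. Whereas the GFP problem hides positives, this one can add them. Expect any direct targets to be mixed with RNAs that rise because NEXT is scarce, some of which SRSF3 may happen to bind.

Include all three subunits in the verification blot, with a control lysate dilution series. Inspect promoter upstream transcripts, whose rise would suggest a general decay defect. Describe the list as "SRSF3-dependent, directly or indirectly". To support a direct role for any entry, mutate its binding sites and follow its decay in the nucleus and cytoplasm of undepleted cells.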